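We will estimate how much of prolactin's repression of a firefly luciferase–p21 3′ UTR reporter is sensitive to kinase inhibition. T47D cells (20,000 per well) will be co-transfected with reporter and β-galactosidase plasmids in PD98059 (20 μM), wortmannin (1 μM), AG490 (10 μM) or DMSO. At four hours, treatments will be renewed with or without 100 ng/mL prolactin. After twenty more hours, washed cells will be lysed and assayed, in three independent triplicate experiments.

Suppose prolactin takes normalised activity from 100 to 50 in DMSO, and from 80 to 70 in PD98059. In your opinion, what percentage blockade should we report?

The readout is light from active luciferase divided by β-galactosidase activity, so it responds to anything that changes the amount or activity of either enzyme. PD98059 alone lowers it from 100 to 80, which means prolactin's effect must be judged against each treatment's own baseline.

One possible cause of that fall is direct inhibition of firefly luciferase, a real property of some small aromatic compounds, including PD98059. Washing and dilution into assay reagent should reduce carryover. More importantly, the drug is at the same concentration with and without prolactin, so proportional inhibition or stabilisation of the enzyme cancels within that pair. If PD98059 merely dimmed the signal by 20% and blocked nothing, the readings would be 80 and 40. The supposed value is 70. A direct enzyme effect would have to favour the prolactin wells by 1.75-fold to explain that, for which there is no evident mechanism. Nor is the assay at a floor, since it reads down to 50 in DMSO.

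Prolactin could also affect the promoters driving luciferase or β-galactosidase, giving apparent repression without any action on the p21 3′ UTR. A matched reporter lacking the UTR would be needed before assigning the effect to that sequence or to a microRNA. This limits the mechanistic claim, but does not alter the calculation for the normalised reporter response.

Prolactin represses activity by 50% in DMSO and by 10/80, or 12.5%, in PD98059. The blockade to report is therefore (50 − 12.5)/50, or 75%. Comparing the raw drops of 50 and 10 would give 80%, but that ignores the lower baseline. The value should be calculated within each independent experiment and described as about 75% of the repression being sensitive to 20 μM PD98059, with the 20% fall in basal activity stated alongside it.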